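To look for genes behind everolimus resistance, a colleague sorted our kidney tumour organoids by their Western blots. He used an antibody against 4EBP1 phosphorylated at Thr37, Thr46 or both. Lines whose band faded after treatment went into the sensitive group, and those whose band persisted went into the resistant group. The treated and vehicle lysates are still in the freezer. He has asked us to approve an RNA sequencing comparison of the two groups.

The sequencing depends on the group labels, so check those first. This antibody still binds 4EBP1 that has gone from two phosphates to one. A responding line can therefore keep its band, and the groups might partly reflect different starting mixtures of the forms.

He should digest 100–200 µg of each stored lysate with trypsin, which keeps the sites together. Every digest needs identical additions of heavy standards for the single form, the double form and an unmodified 4EBP1 peptide. After desalting, he can pull down the phosphopeptides with his existing antibody on beads, using separate antibody beads for the unmodified peptide. MALDI will resolve the forms by their 79.97 Da difference.

Once identities are confirmed, he should divide each form's endogenous/standard ratio after everolimus by its vehicle ratio, then divide by the total-protein fold change. Repeated captures will show which differences exceed technical variation.

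Any line whose double form clearly falls is responding at these sites, whatever its band did. How often this happens is not established. He should regroup as needed, check the labels against growth under drug, and then sequence.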